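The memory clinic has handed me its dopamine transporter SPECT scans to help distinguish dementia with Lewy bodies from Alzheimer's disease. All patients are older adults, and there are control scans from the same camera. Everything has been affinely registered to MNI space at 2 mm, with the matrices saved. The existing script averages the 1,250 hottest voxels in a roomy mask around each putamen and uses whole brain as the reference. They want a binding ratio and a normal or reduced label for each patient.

Before running this, I should ask whether 1,250 voxels covers the same share of everyone's putamen. It doesn't. Affine registration scales for the whole head, but striatal volume grows only as intracranial volume^0.4. Small heads therefore emerge with oversized striata, and the script samples just their bright core. That inflates the ratio and could conceal Lewy body disease.

I'll take DET, the absolute determinant of the 3×3 part of each matrix mapping native millimeters to template millimeters. Values should cluster near 1.4 and be larger for smaller heads. Registered striatal volume follows DET^0.6, so my count per side becomes N = round(1250 × DET^0.6), provided the masks hold comfortably more.

Then I'll divide the mean of those voxels by reference uptake, subtract one, and label patients by their lower side. The cutoff must come from reprocessed controls, since normal values will drop about a tenth.

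The exponent is borrowed from whole-striatum MRI and may undercorrect. Plotting control ratios against DET both ways should show the upward trend weakening, though probably not disappearing.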